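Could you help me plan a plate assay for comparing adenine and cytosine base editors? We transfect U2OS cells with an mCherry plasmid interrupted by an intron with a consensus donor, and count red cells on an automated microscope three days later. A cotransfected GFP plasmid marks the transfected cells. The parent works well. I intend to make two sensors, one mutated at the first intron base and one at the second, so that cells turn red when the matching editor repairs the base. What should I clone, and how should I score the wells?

Both of those sensors will probably be red before you add an editor. With consensus flanks, changing either donor base alone leaves a substantial positive population, sometimes near the parent's. The flanks probably sustain U1 pairing, and with many plasmid copies, even imperfect splicing can carry a cell over your microscope's threshold. Build an off state with two hits, and let editing remove one.

1. Check three elements against consensus: the last exon base, the two donor bases, and intron positions three to six.

2. Design candidates with both donor bases changed, or one donor base plus a flank. Altering both flanks can also silence an intact donor. For your dark control, change both donor bases.

3. Choose candidates that one edit returns to a single donor change with intact flanks. You need not restore the canonical donor. A suitable double mutant can serve both editors, with each repairing a different position.

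4. Clone several off states and their expected edited products. Transfect each without editor, alongside the parent and with your GFP marker. Keep only pairs with a background-level off state and a strong on state.

5. Confirm that nickase or nuclease alone produces no red cells.

6. Among GFP-positive cells, divide the percentage that are red with editor by the percentage that are red with the cloned on state. Keep exposure, segmentation and thresholds identical. Report intensity too, because the percentage can saturate.

7. Sequence the edited reporters, then clone and test any bystander products. An extra edit in the neighboring exon can destroy fluorescence.

Do not skip step 4. These rules rest on one intron in overexpressed reporters in two cell lines, so they need checking with your construct and microscope. A red cell also does not prove normal splicing efficiency or use of the intended junction. Those questions require RNA measurements.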